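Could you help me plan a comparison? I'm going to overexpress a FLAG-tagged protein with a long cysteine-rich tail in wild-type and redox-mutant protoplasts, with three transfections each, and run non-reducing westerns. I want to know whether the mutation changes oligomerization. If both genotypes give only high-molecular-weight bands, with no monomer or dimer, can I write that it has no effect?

Compare them under identical partial reduction before concluding that. Lanes that are entirely oligomer can hide a genotype difference.

Make lysates without reductant, match expression and loading, and blot aliquots at 0 and 4% final β-mercaptoethanol. Keep protein concentration, time and temperature the same, and start without boiling. Check that treated lanes contain both monomer and oligomer, using less reductant if they are all monomer and more if they are all oligomer. Then calculate oligomer/(monomer + dimer + oligomer) for each transfection, and compare the genotypes on oligomer left after treatment.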